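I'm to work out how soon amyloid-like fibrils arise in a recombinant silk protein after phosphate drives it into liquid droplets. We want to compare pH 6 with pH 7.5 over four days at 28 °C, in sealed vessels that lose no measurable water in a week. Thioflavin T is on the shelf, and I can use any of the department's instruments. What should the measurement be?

Evaporation would normally head my list for a four-day run, but these vessels hold their water.

The harder matter is detecting one dense state against another. A reporter that brightens when its movement is hindered may respond to both, leaving little assurance that the transition will be visible in a picture.

For me the two states are silk droplets and silk fibrils. I know that droplets of a prion-like protein stain when fresh, probably through viscosity, and can go on looking round and equally bright in a sample that is forming amyloid. Since the cause of that constancy is unknown, I can only suspect it in silk. If it applies, scoring the first glow would put conversion at time zero, while waiting for more could miss it entirely. Either way I could erase a real difference between the pH values.

I'll measure whole wells, then. Each gets 20 µM dye, with excitation at 440 nm and emission at 485 nm, every 15 minutes from phosphate addition. Each pH gets its own dye blank, and I'll set the gain so that preformed fibrils stay on scale. The number to compare is the time to half the rise between fresh droplets and plateau, across independent preparations. I'll accept conversion when a sustained rise is backed by electron micrographs showing unbranched fibrils in aged but not fresh material, whether or not any droplet brightens.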